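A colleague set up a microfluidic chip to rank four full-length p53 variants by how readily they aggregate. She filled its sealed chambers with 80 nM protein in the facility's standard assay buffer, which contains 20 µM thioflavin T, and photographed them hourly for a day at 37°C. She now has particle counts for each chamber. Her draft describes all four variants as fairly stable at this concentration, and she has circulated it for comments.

The claim of stability should wait for a repeat with much less dye. These chambers held a 250-fold excess of thioflavin T throughout assembly, and even 10 µM can curb the aggregation of dilute p53. Moving the reaction onto a chip does not remove that effect. No established correction factor can recover the uninhibited counts.

She should begin again at 1 µM for all four variants, which can reveal single aggregates without appreciably changing their formation. Because no safe ceiling is established, she should also load chambers with 0, 0.5, 1, 5 and 10 µM dye, using the lowest protein concentration that aggregates measurably. After incubation, she should equalize the dye and compare the number, area and intensity of particles. Otherwise, brighter staining could disguise poorer growth. If the chip cannot be topped up, droplets on glass will serve for this check.

The right concentration is the lowest that supports live detection while matching the chambers incubated without dye. Faint images call first for averaging about 50 frames of 50 ms.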